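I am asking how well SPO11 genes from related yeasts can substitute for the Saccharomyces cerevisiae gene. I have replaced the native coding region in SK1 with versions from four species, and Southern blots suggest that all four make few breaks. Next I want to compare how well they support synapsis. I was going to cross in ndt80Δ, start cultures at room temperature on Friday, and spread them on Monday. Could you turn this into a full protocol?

Leave out the ndt80Δ cross, which matters more than anything else here. Over a weekend in prophase, a feeble Spo11 can probably keep adding breaks. Some weak versions can go from occasional short stretches of synaptonemal complex (SC) to some SC in nearly all nuclei, while others barely respond. Treating the strains identically therefore does not preserve their order, and a native SPO11 control gives no warning because its recombination hardly changes.

1. Make isogenic diploids homozygous for each replacement, plus the native control. Keep NDT80 functional and avoid other prophase blocks.
2. Use one incubator, for example at 30°C. Weak Spo11 variants are often cold sensitive, so a drifting room could change the answer.
3. Pilot every strain, starting with hourly samples from 3 to 7 hours. Harvest each when Red1-positive nuclei and SC peak.
4. Stain spreads for Red1 and Zip1. Red1 builds up during prophase and is gone by the first division, so use it to pick at least 100 nuclei per sample. If there are too few, search more spreads.
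5. Score zero or one Zip1 line as no SC, because a polycomplex can resemble a line. Score two or more as partial, and lines across the whole nucleus as full.
6. Calculate (partial + full) / Red1-positive nuclei and full / (partial + full).
7. Verify that the order is the same just before and after the peak.
8. Check that SC roughly follows crossing over in unarrested cells at the same temperature. Use a physical assay or spo13 dyads, since choosing fully viable tetrads can roughly double the estimate in severe mutants.

The evidence for rescue comes from long, cold arrests of spo11 mutants in a slow background, and the additional breaks are inferred. To learn how much your SK1 replacements gain from waiting, run arrested versions as a separate experiment beside the NDT80 strains.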